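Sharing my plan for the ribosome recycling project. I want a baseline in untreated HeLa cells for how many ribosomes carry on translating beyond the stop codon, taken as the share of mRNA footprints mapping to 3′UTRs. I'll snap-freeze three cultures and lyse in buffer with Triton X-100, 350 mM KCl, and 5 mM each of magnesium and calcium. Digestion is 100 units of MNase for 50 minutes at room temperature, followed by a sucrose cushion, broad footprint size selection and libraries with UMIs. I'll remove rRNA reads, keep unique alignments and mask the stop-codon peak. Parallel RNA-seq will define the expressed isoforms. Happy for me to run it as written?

Your readout needs a 3′UTR fragment to mean a translating ribosome, so I am checking what else could produce one. Snap-freezing without drugs limits handling artefacts, UMIs deal with duplicates, and masking the stop peak removes terminating ribosomes. The RNA-seq should catch most coding sequence misassigned through alternative isoforms. Those all look sound.

The digestion is more troubling. MNase has enough calcium here, but it prefers A and U, trims unevenly, and loses activity as salt rises. Structured or protein-bound 3′UTR fragments could survive, and broad size selection would retain them. Labs have had mixed results, though, on whether more salt or weaker digestion increases the 3′UTR share. The 350 mM KCl and the cushion should remove many loosely bound proteins and help dissociate vacant ribosomes, but pelleting does not prove that a fragment lay in an elongating ribosome. Large complexes, RNA stuck to ribosomes and any remaining post-termination ribosomes could all come through.

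That might be tolerable for a large signal, but true readthrough on most human mRNAs is well under one percent, so even modest background could dominate. You would normally separate the two by triplet periodicity continuing in the coding frame and a drop at the next in-frame stop. MNase's ragged ends blur the frame information, and three replicates would simply reproduce the same bias.

So I would not run it as written for this purpose. I think there is a substantial risk that the 3′UTR share will be well above the real level of downstream translation, though I cannot predict by how much. Switch to a titrated RNase I digestion in a standard buffer of about 150 mM salt, checking that monosomes stay intact. Then estimate readthrough from in-frame, ribosome-sized footprints between the annotated stop and the next in-frame stop, as a density relative to the coding region and with the sequence beyond as background. The total share can still be reported as 3′UTR protection.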